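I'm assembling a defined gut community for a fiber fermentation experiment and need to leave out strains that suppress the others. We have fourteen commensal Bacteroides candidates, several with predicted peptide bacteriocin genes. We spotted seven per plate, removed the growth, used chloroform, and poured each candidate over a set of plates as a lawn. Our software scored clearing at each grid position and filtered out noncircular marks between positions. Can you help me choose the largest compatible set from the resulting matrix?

Rebuild the matrix from the unfiltered photographs before choosing any strains. Peptides with little ability to diffuse can be spread by the poured lawn, ending up as ribbons and scattered clear patches far from their origin. Your software may have erased real antagonism and blamed harmless strains lying in its path. You could then exclude a useful member while retaining the inhibitor.

On each photograph, annotate cleared footprints, attached ribbons and separate patches. Follow ribbons back to possible sources, and enter "unresolved" for any other strain they cross. Never allocate a patch by proximity.

Where the origin is uncertain, rerun all seven strains on individual plates against that lawn, with a producer-free plate for comparison. Wider spacing is no substitute, since no safe distance is known. Movement during pouring is still an interpretation, which you can test by changing the direction between replicates.

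Enter inhibition as present when it recurs, whatever its area or form. Then select the largest set with no inhibition in either direction and no unresolved pairs, and confirm that its members persist in coculture.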